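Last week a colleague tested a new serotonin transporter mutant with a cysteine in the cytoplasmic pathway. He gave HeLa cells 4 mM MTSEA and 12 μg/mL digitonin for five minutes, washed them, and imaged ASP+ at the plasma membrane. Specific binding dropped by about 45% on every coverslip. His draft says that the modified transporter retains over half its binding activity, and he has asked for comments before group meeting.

The conclusion rests on a single, fairly low digitonin dose. It assumes that every transporter was modified, but completely inactivating 45% of them would give the same average. MTSEA's reputation for crossing membranes does not ensure access at 4 mM, and consistent coverslips may simply be consistently underpermeabilized.

He should try 0, 12, 18, 25 and 40 μg/mL digitonin, each with five-minute exposures to 1 μM through 5 mM MTSEA. After subtracting the membrane signal left in 10 μM fluoxetine, he should normalize each series to its own detergent-only control. Roughly doubling the detergent can turn partial inhibition into complete inhibition, although the necessary dose depends on the cells.

The right dose is the lowest that maximizes inhibition and still preserves binding. Without MTSEA, it should nearly eliminate APP+ accumulation while membrane ASP+ remains clear. He should also confirm that the parent construct reacts far more slowly there.

His claim is supportable only if binding persists on a plateau as both digitonin and MTSEA rise. Until then, the sentence should come out.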